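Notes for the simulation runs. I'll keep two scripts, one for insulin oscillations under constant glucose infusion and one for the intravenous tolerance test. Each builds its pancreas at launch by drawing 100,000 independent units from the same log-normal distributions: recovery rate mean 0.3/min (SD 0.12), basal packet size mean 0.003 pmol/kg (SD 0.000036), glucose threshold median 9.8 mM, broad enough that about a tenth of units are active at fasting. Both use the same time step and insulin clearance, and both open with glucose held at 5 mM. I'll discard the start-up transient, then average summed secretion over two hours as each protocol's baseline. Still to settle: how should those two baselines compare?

During the baseline period, both scripts simulate the same model at the same fixed glucose, so their expected secretion is identical. Each draws its own pancreas, however, and the question is how far two draws can differ, particularly if a few extreme units dominate one of them.

About 10,000 of the 100,000 units are active at 5 mM. That count has a binomial standard deviation of the square root of 100,000 × 0.1 × 0.9, which is 95 units, or just under 1%. Recovery rate has a coefficient of variation of 40%, which shrinks to about 0.4% when averaged over the active units. Packet size varies by only 1.2% between units and contributes almost nothing. If output scales approximately with recovery rate times packet size, each baseline has a standard deviation of roughly 1%, and the difference between two has one of roughly 1.5%.

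Outliers cannot add much to this. A unit recovering at five times the mean rate would be very rare and would still supply only about 0.05% of total secretion. Shifting the baseline by 10% would take hundreds of them, which these distributions will not produce.

Firing fluctuations or residual start-up synchrony could also disturb the average. With recovery times of a few minutes that differ between units, synchrony fades quickly, and holding glucose fixed prevents feedback from sustaining it. Two hours contains several hundred thousand releases, leaving timing noise of roughly 0.2% or less. Longer averaging would reduce that noise, though not the small fixed offset between draws.

The two baselines should therefore agree closely, typically within 1–2% and within about 3% in 95% of launches, with neither systematically higher. Separate draws are adequate, and a shared population and seed are needed only for exact agreement. A gap well above 5% would suggest a difference between the scripts.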